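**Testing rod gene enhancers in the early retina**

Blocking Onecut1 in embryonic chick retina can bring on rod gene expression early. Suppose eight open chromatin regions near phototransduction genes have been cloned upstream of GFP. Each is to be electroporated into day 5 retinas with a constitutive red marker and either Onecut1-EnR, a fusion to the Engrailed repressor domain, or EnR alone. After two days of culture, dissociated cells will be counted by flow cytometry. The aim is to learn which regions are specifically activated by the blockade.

A significant increase over EnR alone is insufficient evidence. The fusion can raise enhancers in general, including those of unrelated cell types, by roughly 2- to 4-fold. Nonspecific activation or increased differentiation may be responsible. EnR alone does not reproduce this rise, and an enhancerless plasmid can remain nearly undetectable throughout it. The background must therefore be measured with a functioning enhancer.

1. Select a reference from an unrelated retinal cell type, such as a bipolar-cell enhancer, and place it in the candidates' backbone. Several references are better than one. Each must give countable signal at harvest, and Onecut1 must not specifically control it or its cell type.
2. Include an enhancerless plasmid for leakiness, a rhodopsin promoter as the induced control, and a Onecut1-dependent Thrb enhancer as the repressed control.
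3. Electroporate each reporter with each effector separately, always with the red marker. Use about four retinas per combination in each of two independent experiments.
4. Find the percentage of red cells that are green, and compute F = mean with Onecut1-EnR / mean with EnR.
5. Compute S = F(candidate) / F(reference). Specific activation requires a significant rise and S clearly above 1 in both experiments. Formally, fit a reporter-by-effector interaction to log percentages and require the multiplicity-adjusted confidence interval for S to lie above 1.

A region that rises about as much as the reference is indistinguishable from background, however small its p-value.

Verify that rhodopsin rises and Thrb falls. Examine the raw percentages, since high baselines limit F and tiny ones make it erratic. Overlap with a rod reporter of another color confirms activity in rods, but cannot establish specific induction, because enhancers shared with cones also overlap.

The quoted background range rests on little evidence, and some enhancers do not rise at all, so it should never replace a measured reference. Small true responses may go undetected, and large ones need not be direct.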